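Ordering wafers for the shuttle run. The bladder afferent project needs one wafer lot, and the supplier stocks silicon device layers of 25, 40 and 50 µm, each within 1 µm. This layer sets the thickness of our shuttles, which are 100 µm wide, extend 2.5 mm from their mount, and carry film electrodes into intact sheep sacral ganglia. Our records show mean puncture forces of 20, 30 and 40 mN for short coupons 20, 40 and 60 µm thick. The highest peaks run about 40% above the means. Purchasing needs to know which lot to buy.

1. Confirm that the coupons entered without bowing. A coupon that sometimes buckles records only its easy penetrations and makes the force look too low.

2. Judge every lot with the tip free to move sideways, using K = 2 in the buckling load P = π²EI/(KL)². Here E is 169 GPa, L is the unsupported length, and I = wt³/12 for width w and thickness t. This choice matters most to the order. A ganglion is rounded, tough and mobile, so even a pointed shuttle may slide or push it aside. The usual pinned value, K = 0.7, credits the 25 µm layer with about 71 mN, three times its puncture force. With a free tip, it carries under 9 mN.

3. Find the baseline from t = [12F(KL)²/(π²Ew)]^(1/3). Starting with F = 20 mN gives 33 µm, twice what pinning would suggest.

4. Repeat with the force interpolated for that thickness, because thicker shuttles need a harder push. About 26.5 mN gives 36 µm, and further rounds settle near 37 µm.

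5. Add the margin separately, since K = 2 covers only the tip's freedom. At its lower tolerance, the 40 µm layer carries 33 mN against high peaks near 42 mN. The 50 µm layer carries 65 mN against high peaks near 49 mN. Select the 50 µm lot.

6. If that section would injure too much tissue, shorten the shuttle, choose a stiffer material or add a rib to make a T-section. Recalculate with K = 2, because none of these changes holds the ganglion still.

7. Before buying the whole lot, insert prototypes repeatedly into fresh ganglia at realistic angles, recording force and video. A secured, flat phantom can conceal rolling. Puncture gives a sudden force drop, while buckling gives bowing without it. Compare any failure loads with predictions for K = 0.7, 1 and 2. This check matters because the rule rests on limited work in excised tissue, without breathing motion.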